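It is easy to mistake a consistent score for a stable trait. When people are told to attend to whole shapes or to details, their bias agrees well between halves of a session but poorly between weeks, probably because both halves share a temporary state. Internal agreement can't test what never changed.

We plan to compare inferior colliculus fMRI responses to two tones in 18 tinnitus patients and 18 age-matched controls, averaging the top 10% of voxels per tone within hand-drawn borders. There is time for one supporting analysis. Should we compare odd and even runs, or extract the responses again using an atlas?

Splitting data preserves the measuring convention, so both halves can agree while carrying the same distortion.

- Session halves correspond to odd and even runs.
- The shared state corresponds to the shared borders.
- A second session corresponds to a second outline, although this needs no return visit.

Agreement between runs could thus make a fragile finding look secure, so choose the atlas. A tinnitus-related increase can disappear when a template and fixed voxels replace this plan's method. For unknown reasons, the border seems most influential, and can affect patients more.

Draw blind to group, and swap only the outline first. Then repeat both versions with one voxel set chosen by an F-test across tones. Compare hand-minus-template amplitudes between groups, since lost significance alone proves little. If the increase's direction or rough size changes, report it as method-dependent.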